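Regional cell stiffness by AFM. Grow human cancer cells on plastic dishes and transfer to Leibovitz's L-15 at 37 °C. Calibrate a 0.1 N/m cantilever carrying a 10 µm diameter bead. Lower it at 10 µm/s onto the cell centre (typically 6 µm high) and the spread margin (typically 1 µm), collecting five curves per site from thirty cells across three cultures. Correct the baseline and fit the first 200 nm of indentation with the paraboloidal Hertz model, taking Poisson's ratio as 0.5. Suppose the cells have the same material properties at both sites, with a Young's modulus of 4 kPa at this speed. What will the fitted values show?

A cell moved into warm L-15 meets a medium buffered for air, so after settling it should remain spread and healthy while awaiting measurement. Each indentation then lasts roughly 20 milliseconds. The cell responds viscoelastically, but the stated 4 kPa already applies at this speed, and five brief, shallow contacts are unlikely to provoke much remodelling.

What differs between sites is the room available to deform. A bead of radius 5 µm indenting by 200 nm has a Hertzian contact radius of √(Rδ), or 1 µm. At the centre, that is one sixth of the cell's height, so the strain largely fades before reaching the dish. At the margin, it equals the full thickness. Nearly incompressible cytoplasm is squeezed sideways between bead and rigid plastic, whereas the Hertz model assumes unlimited depth. The shallow indentation offers little protection because the contact is so wide.

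Standard finite-thickness corrections depend on this ratio of contact radius to height. At 0.17, the force is roughly 1.2 times the Hertz prediction. At 1, it is roughly three to four times the prediction, depending on how firmly the underside adheres. Fitting the whole 200 nm gives slightly smaller factors.

The fits will therefore show a falsely stiff margin, roughly 11 to 16 kPa, against roughly 4.5 to 5 kPa at the centre, although both are truly 4 kPa. Local height should be measured at each site and the curves fitted with a bottom-effect correction for an adherent layer. A smaller probe would reduce the bias, but the margin would still need correction.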